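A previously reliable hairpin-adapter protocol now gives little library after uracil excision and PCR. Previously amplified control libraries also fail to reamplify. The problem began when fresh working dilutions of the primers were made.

The new primer dilutions are the likeliest cause. Previously amplified libraries need neither ligation nor uracil excision, so their failure points to the PCR. Remake both dilutions from the stocks with fresh nuclease-free water or 10 mM Tris at pH 8.

The possibilities, in order, are these:

1. The concentration is wrong. Check for a unit slip or a double dilution. A 10 µM working solution takes 10 µL of 100 µM stock plus 90 µL of diluent, and most library PCRs use about 0.5 µM of each primer. Thaw and vortex the stocks fully before pipetting.
2. The wrong primers were used. Two tubes of the same primer, or a pair for another adapter design, will give almost nothing. Check the stock labels against the order records.
3. The diluent was wrong or contaminated. Concentrated EDTA binds the magnesium, while nucleases degrade primers. Use an unopened aliquot.
4. The polymerase mix or cycler program changed at the same time. This matters mainly if fresh primers also fail.

To separate these, amplify about 1 ng of a good control library for 10 cycles with the suspect pair, the remade pair and each combination of one suspect and one remade primer. Include a no-template control, and the original working pair if any remains. Run the products directly on a gel so cleanup cannot confuse the result.

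If the remade pair works, discard the suspect dilutions and carry on. A NanoDrop reading is another quick check, since a 10 µM primer should be about 65 ng/µL at 20 bases or 200 ng/µL at 60 bases. If both pairs fail, try fresh polymerase mix and verify the program, then borrow or reorder primers.

Hold your remaining ligated samples at −20 °C until the control amplifies, as they are probably fine. Failed PCRs may also be recoverable by bead cleaning and amplifying with good primers, using qPCR on an aliquot to set the cycle number.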